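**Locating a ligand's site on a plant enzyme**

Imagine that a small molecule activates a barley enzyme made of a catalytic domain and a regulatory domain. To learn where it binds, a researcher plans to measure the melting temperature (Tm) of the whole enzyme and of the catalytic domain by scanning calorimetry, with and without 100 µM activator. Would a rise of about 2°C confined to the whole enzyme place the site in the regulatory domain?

The usual first move is to subtract the vehicle Tm and credit the missing domain with any lost shift. Yet in human Hsp70, the detergent CHAPS produces just such a small, domain-dependent rise. This mimicry isn't established for plant enzymes, but the control is inexpensive and belongs in the design. Detergents can lower Tm as well, and outcomes differ from lab to lab, so determine the direction and size on the barley constructs themselves.

Scan each construct three times apiece, using fresh samples, with vehicle, activator, a known ligand and 100 µM CHAPS. Keep buffer and solvent identical. If the detergent's shifts resemble the activator's, retain the activator but regard its site as undetermined. If they are absent or reversed, the regulatory domain remains plausible.

Follow either result with isothermal titration calorimetry on both constructs, correcting for dilution heats and confirming the assay with the known ligand. Assign the site to the regulatory domain if binding saturates and requires it. If the curve never levels off, weak and nonspecific binding both remain possible, so seek a structure before designing pocket mutants.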